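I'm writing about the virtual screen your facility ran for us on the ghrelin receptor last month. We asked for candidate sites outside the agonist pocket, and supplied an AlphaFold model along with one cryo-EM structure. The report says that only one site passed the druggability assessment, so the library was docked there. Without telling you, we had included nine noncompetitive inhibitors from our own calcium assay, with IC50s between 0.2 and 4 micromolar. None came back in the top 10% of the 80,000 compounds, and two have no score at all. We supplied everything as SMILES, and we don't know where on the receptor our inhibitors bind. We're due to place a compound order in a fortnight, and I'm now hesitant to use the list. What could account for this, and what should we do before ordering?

Please hold the order for now. The likeliest explanation is that your inhibitors bind somewhere other than the site we docked. Passing a druggability assessment doesn't make it the only real site, and lipid-facing or closed pockets are easily missed. We should also check whether we applied FTMap's 16-cluster cutoff, which comes from soluble proteins and can reject real allosteric pockets even inside a GPCR. If so, we should shortlist again, keeping interior and intracellular pockets that rank in the top three by FTMap or FTSite in any structure. The list could still contain binders, but it is unvalidated.

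Next, the receptor conformation or scoring may be unsuitable, particularly if we used an active structure for compounds that prefer the inactive state. Your inhibitors could also be orthosteric, because slowly dissociating antagonists often look noncompetitive in fast calcium assays, or they could act downstream. The two missing scores probably reflect preparation, filtering or pose failures, so don't count them as negatives.

Send us the nine identifiers and any inactive analogues. This week we should trace the missing two, check protonation and stereochemistry, and redock all nine against matched decoys at every candidate site, including rejected ones and the agonist pocket, adding an inactive experimental structure.

Meanwhile, counterscreen them against another Gq-coupled receptor in the same cells, and run labelled ghrelin binding or an IP1 assay with long incubation.

If one site clearly favours the confirmed inhibitors, we should rescreen there and order from that list. If none does within the fortnight, buy analogues of your confirmed inhibitors, with at most 20 to 30 diverse compounds from the current list as a pilot.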